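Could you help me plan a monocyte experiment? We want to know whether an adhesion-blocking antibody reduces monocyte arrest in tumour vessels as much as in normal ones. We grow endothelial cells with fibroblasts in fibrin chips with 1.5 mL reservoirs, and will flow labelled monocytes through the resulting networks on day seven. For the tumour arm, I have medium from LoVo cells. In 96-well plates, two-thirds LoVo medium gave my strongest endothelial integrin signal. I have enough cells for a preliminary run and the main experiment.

Most people would first carry the best plate dose over to the chips, or compromise at half. Either is likely to give misshapen networks with patchy flow, and at two-thirds the gel may detach. Fewer monocytes would enter, and others could lodge in dead ends regardless of your antibody. You could mistake poor delivery for a difference in adhesion.

Build the tumour arm around one-third LoVo medium, and let perfusion settle the final dose.

1. Prepare each batch from roughly a million LoVo cells kept in 20 mL for five days, and centrifuge it. Incubate cell-free medium identically for the normal arm, because serum and base medium may have effects of their own.
2. Keep all chips in complete endothelial medium until 24 hours, then stop adding VEGF and FGF.
3. At 48 hours, begin feeding 3 mL LoVo or control medium per 6 mL fresh medium. Put the other supplements into the fresh medium at 1.5 times their usual level.
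4. Renew the feed every second day. Re-establish a level difference of about 10 mm daily, alternating sides, for interstitial flow of a few micrometres per second.
5. Spend your preliminary run on control medium, one-fifth, one-quarter and one-third, since the ceiling has only qualitative support from one tumour line. Repeat at least the control and one-third with VEGF and FGF retained. Withdrawal is the known partner for this dose, but retention suits unconditioned networks in some hands.
6. Near 168 hours, introduce 70 kDa dextran. Pick a condition in which it crosses consistently and vessels are winding, bulbous and around one and a half times control width. Detachment or blocked passage means you should go lower.
7. Grow the main experiment that way, verify each chip with dextran, and only then assign antibody or isotype control. Count arrested monocytes per perfused vessel area under comparable flow, and report how many chips failed in each arm.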